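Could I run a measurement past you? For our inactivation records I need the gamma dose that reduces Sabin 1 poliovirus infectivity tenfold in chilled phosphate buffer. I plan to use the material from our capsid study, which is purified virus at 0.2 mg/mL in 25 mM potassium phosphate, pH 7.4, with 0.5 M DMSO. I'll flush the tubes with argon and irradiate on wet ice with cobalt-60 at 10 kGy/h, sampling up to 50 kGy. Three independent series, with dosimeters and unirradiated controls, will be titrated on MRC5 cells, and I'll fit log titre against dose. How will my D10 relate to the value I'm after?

I'll start with what kills the virus. In plain buffer, nearly all the energy goes into water, producing roughly 0.3 mM hydroxyl radicals per kGy. At 0.2 mg/mL there are about 25 nM virions, so that is around ten thousand radicals per particle per kGy. Phosphate intercepts few of them, so radical attack should outweigh direct hits on the genome.

Now I add the DMSO. With a rate constant near 7 × 10⁹ per molar per second, 0.5 M scavenges hydroxyl radicals at about 3 × 10⁹ per second. The virus competes at very roughly 10⁵ to 10⁶ per second, so DMSO takes over 99.9% of the freely diffusing radicals, sparing both capsid and RNA. Could it run out? Even 50 kGy generates only about 15 mM hydroxyl radicals, consuming around 3%. The resulting methyl radicals are far less damaging, so protection should last throughout.

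Argon probably pushes the same way, because oxygen makes radical damage permanent. This matters less, since a sealed, aerated tube would exhaust its roughly 0.4 mM dissolved oxygen within the first kGy or two anyway.

What remains is mostly direct damage and radicals formed in or beside the particle, which DMSO cannot readily intercept. For a 7.5 kb RNA, I would roughly expect a D10 of 5–10 kGy, against something nearer 1 kGy or below for clean virus in plain buffer.

So I expect your D10 to overestimate the value you want, probably severalfold and possibly tenfold or more, even with a clean, reproducible fit. I would remove the DMSO by thorough buffer exchange, match the virus concentration and atmosphere to the real process, and add closely spaced doses below 5 kGy. If the DMSO stock is itself what you will inactivate, keep its D10 and record it for that formulation specifically.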